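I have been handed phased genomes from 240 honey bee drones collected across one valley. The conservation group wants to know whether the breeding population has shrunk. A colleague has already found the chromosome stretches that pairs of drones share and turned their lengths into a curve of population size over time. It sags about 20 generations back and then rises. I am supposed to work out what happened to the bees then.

Shared segments from g generations ago average 50/g cM, but IBDNe fits all lengths together, so segments of one age can distort the curve at another. Those younger than 1.5 generations, which brother drones would share, can help create a sag near generation 20 even when called accurately.

My instinct is to raise the cutoff from 2 to 4 cM, but that would keep the brothers' long segments and weaken my older estimates.

Deleting the youngest segments greatly reduces such sags in simulations. Mine carry no dates, so I need a proxy. I will divide each pair's total shared length by the map length, prune drones at several thresholds reaching down to a quarter, and refit. This proxy is unvalidated, and overpruning can inflate recent sizes.

Results differ between labs, and bees need their own benchmark. I will simulate a smooth history with our sample size, map and markers, compare fits with and without the youngest segments, and calibrate pruning there. Without independent records, I will report the broad trend and flag a possible family artifact.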